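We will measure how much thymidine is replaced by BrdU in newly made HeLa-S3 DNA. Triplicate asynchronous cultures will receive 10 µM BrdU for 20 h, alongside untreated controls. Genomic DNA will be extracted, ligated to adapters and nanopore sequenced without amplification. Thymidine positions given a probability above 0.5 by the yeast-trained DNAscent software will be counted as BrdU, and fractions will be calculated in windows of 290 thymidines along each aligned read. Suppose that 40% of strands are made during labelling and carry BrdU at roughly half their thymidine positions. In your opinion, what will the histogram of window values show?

The histogram should have two peaks: a tall, narrow one near zero holding about 60% of windows, and a broader one around 0.5 holding about 40%. Untreated controls should show only the first.

Nanopores read single strands, so parental and newly made DNA are scored separately. A window of 290 thymidines spans roughly 1 kb, and few windows will straddle a point where labelling began or ended. Sampling alone gives the labelled peak a standard deviation of about 0.03, which correlated calling errors and variable BrdU uptake will widen.

Could a yeast-trained caller with a fixed threshold miscount in human DNA? It responds to the few bases in and around the pore, and the chemistry of BrdU is the same in both species. Some bias is possible, but as a rough illustration, missing a fifth of BrdU sites while miscalling 2% of thymidines would put the peaks at 0.02 and 0.41. The upper peak's position is therefore approximate, while the clear separation and the 60:40 split would remain.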